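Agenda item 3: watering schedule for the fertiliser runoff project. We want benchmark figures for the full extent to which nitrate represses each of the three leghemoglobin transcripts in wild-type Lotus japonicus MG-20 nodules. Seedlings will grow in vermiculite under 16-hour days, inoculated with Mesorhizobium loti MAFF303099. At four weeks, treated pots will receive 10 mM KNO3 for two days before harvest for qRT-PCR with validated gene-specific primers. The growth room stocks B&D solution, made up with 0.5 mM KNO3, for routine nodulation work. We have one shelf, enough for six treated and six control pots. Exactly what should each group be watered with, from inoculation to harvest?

A repression figure is a ratio, so it depends as much on the control as on the treatment. The natural plan is to grow everything on the stock B&D and raise the treated pots to 10 mM nitrate at the end. The plants would look healthy and the nodules pink. If the figures still came out wrong, the likeliest reason would be our assumption that 0.5 mM nitrate does nothing.

That concentration is used because it allows good nodulation, but forming nodules and fully expressing leghemoglobin are different things. Nitrate is a signal as well as a nutrient, and roots respond to it well below 0.5 mM. Uptake might deplete it between waterings, although each watering would renew it. If it lowered a transcript to half its maximum, a true twentyfold repression would read as tenfold, and the three genes need not be affected equally. We do not know that this happens, but a benchmark for the full extent should not depend on its absence.

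Would leaving nitrate out starve the plants instead? They may be pale and slow at first, but MAFF303099 fixes nitrogen effectively with MG-20, and the nodules should be supporting growth well before four weeks. Vermiculite supplies very little nitrogen, and both groups will share the same history until treatment.

The treatment also adds potassium and raises the salt concentration. Giving the controls equal KCl matches both, and two days of that much chloride is unlikely to trouble the nodules. Two days is also long enough for a strong transcript response, even if the nodules still look pink.

Make up nitrogen-free B&D and water all twelve pots with it from inoculation. At four weeks, water six with that solution plus 10 mM KNO3 and six with it plus 10 mM KCl, then harvest together two days later. Do not use the room stock at any stage. Partial repression by its nitrate is only a risk, but I am confident this is the right baseline.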